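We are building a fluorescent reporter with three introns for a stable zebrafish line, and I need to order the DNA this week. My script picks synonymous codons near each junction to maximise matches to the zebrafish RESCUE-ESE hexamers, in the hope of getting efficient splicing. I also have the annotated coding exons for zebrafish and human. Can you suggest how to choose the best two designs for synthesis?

Check the script's target first. The zebrafish list is largely C-rich and A-poor and runs against the fish's own boundary preferences, so maximising matches could remove useful A-rich enhancers.

Compare base composition across the zebrafish, human and shared hexamers. In your fish exons, regress amino acid frequencies on junction distance over codons 2–34, then rank-correlate the slopes with each set's enrichment for the corresponding codons. Keep A-rich sets with negative correlations. If the human and shared sets qualify, order one design from each. Confirm splicing by RT-PCR, because these substitutes remain unproven in fish.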